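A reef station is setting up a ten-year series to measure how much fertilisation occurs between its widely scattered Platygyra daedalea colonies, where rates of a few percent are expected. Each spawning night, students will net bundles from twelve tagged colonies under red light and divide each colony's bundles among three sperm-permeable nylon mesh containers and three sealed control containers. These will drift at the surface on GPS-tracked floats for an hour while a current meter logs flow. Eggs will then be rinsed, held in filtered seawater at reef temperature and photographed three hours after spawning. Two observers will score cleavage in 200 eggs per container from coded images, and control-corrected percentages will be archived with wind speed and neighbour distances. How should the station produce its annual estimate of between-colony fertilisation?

Each Platygyra daedalea bundle contains both eggs and sperm, so every container starts with its colony's own sperm inside. Once the bundles break apart, I expect that sperm to wash out through the mesh while sperm from other colonies washes in. In a sealed container, it stays concentrated around the eggs for the full hour, along with any foreign sperm picked up during netting.

That difference matters because I cannot assume this coral is completely unable to fertilise itself. The sealed control could show considerably more selfing than occurs in the mesh. As a purely illustrative case, mesh eggs with three percent outcrossing and one percent selfing, corrected against a control with four percent selfing, would give zero. Oxygen depletion in the sealed containers could push the error the other way. Simply dropping the correction would not help, since selfed embryos would then count as crosses. With a signal of a few percent, either error could rival the quantity being measured.

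The later steps worry me less. Rinsing and filtered water limit further sperm exposure, and three hours should allow most fertilised eggs to cleave. The hour of drifting may miss late encounters, but it provides a consistent exposure window. Fragmented eggs can mimic cleavage, though careful scoring should exclude most. What no photograph can show is whose sperm fertilised an egg, and neither wind records nor neighbour distances can recover that afterwards.

I am confident that subtracting the sealed controls risks a misleading series, although the size of the bias is uncertain. I would replace that subtraction with parentage testing. The station should genotype the twelve colonies and a random sample of cleaved embryos from their mesh containers, grown just long enough to yield reliable DNA, and identify crosses by non-maternal alleles at several markers. For each colony and night, it should multiply the mesh cleavage fraction by the outcrossed share, then average across nights and colonies for the annual estimate.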